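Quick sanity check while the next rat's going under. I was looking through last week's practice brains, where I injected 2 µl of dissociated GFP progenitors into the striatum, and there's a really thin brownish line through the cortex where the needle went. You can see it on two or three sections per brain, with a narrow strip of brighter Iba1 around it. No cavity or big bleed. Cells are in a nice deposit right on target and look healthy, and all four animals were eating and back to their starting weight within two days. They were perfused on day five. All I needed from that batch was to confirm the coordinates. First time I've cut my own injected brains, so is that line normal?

Yes, that's a normal needle track. The brown is a trace of old blood, including haemosiderin in macrophages, and a narrow strip of brighter Iba1 is the expected microglial response at day five. With healthy deposits on target and animals recovering well, your coordinates are confirmed and I'd carry on unchanged.

For when you cut the next batch:

- The Iba1 response should subside over several weeks, though some pigment and a fine GFAP-positive scar can persist.
- Macrophages along the track can autofluoresce, so check any apparent GFP cells there in an unused channel. Pigment usually glows in several.
- The line is a handy landmark, so start keeping every section as you approach it.

Photograph one of these as your reference for a clean injection.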